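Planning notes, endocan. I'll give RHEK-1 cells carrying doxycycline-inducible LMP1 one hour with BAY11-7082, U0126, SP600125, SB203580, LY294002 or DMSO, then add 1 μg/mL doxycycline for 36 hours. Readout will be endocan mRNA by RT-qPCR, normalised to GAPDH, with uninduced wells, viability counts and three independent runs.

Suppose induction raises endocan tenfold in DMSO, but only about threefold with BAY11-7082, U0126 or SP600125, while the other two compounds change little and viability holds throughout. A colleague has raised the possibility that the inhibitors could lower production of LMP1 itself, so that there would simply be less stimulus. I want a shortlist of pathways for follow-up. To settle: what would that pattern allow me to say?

Doxycycline induction works by direct binding of the drug to a Tet regulator already present in the cell, which changes its binding to the operators upstream of LMP1. That switch needs no kinase cascade. LMP1 then signals without a ligand, through adaptors such as the TRAFs, to NF-κB, ERK, JNK, p38 and PI3K. The intended inhibitor targets therefore lie downstream of LMP1 production.

Could less LMP1 still explain the pattern? Going from tenfold to threefold removes nearly 80% of the increase over baseline. With a roughly proportional response, LMP1 would have to fall four- or fivefold, and further if the response is saturated. A general loss of transcription or translation that large for 36 hours should show in the viable cell counts. LY294002, the compound most expected to dampen translation, also does little. Any CMV enhancer in the construct could respond to NF-κB or MAP kinase inhibition, so some change in LMP1 is possible, but a loss that large is a less likely explanation than blocking pathways LMP1 is known to activate. It would not change which candidates I take forward.

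The pattern would let me say that endocan induction in these cells is sensitive to BAY11-7082, U0126 and SP600125, making NF-κB, MEK–ERK and JNK the shortlist. There would be no evidence of a major p38 or PI3K contribution at these doses. The similar residual inductions would not rank the three pathways or tell me whether they act in series or in parallel.

I'll report induced over uninduced expression for each compound across the three runs. Follow-up will test the candidates with an IκBα super-repressor, ERK1/2 knockdown and JNK1/2 knockdown, with the usual blots for LMP1 and pathway activity when establishing the mechanism.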